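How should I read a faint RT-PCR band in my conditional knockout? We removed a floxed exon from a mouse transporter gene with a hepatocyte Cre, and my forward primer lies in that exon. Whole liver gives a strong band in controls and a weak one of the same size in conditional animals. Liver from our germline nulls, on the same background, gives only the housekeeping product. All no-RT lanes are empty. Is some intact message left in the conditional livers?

Yes. A true null can give a normal-sized band when a transcribed retrocopy, a spliced mRNA reinserted into the genome, carries both primer sites. But such a copy would survive the germline deletion too, and your germline null livers give no target band from good cDNA. Read your result the usual way, as remaining transcript from the gene itself. Whole liver includes endothelial and immune cells that your Cre does not target, and some hepatocytes may escape recombination. Repeat the assay on purified hepatocytes to tell these sources apart.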